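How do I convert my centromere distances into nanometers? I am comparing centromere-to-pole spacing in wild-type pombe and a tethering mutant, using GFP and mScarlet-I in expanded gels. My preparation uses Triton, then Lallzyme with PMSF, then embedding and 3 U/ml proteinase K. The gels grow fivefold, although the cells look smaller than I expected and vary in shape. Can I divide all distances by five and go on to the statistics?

No, because your cells probably expanded less than the gel. Dividing by five would underestimate the spacing, and uneven expansion could create a false difference between strains. No single scale factor repairs distortion, so prepare new samples.

The likely culprit is PMSF. Lallzyme has a protease contaminant that seems to provide part of the homogenization when proteinase K is this low. Leave the inhibitor out. To keep your spots bright, drop the Triton step before wall digestion and put 0.05% fresh glutathione in the gel mix. Triton still belongs in the later proteinase K buffer.

Also make sure your 3 U/ml is real activity. Measure tyrosine release from casein with Folin reagent at 660 nm against standards, divide the target dose by the active fraction, and digest for 30 minutes at 37°C.

The PMSF explanation is not firmly established, so split a sample to test it. In each strain, confirm that cell width and nuclear diameter both increase about fivefold. Then divide your distances by the measured nuclear expansion factor and compare.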